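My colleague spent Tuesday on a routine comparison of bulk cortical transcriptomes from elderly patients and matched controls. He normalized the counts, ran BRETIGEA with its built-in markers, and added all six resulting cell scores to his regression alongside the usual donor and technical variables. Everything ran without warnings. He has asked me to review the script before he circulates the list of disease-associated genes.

I would expect to remove the oligodendrocyte progenitor (OPC) term and keep the other five. A clean run proves little, since even unrelated genes yield a score. In such tissue, BRETIGEA's OPC markers barely move together.

He should verify this by taking the median pairwise correlation among each type's top 100 markers. As rough guides, 0.1 is poor and 0.4 upward is usable. Next, he should rescore 100 times with 50 markers picked randomly from the top 500 (OPCs: 25 from 250) and correlate the repeats. Any type failing both checks comes out.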